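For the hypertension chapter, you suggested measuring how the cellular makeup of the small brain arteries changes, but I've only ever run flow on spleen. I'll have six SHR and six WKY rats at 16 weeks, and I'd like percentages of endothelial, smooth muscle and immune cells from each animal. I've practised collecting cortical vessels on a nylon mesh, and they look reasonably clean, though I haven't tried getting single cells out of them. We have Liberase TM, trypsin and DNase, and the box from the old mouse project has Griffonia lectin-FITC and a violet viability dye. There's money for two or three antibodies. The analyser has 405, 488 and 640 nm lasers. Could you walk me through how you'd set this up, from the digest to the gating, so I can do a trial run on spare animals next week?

I'd use CD31-PE (TLD-3A12), CD45-APC (OX-1) and intracellular smooth muscle actin-FITC (1A4). Check that your viability dye is fixable and the analyser detects PE.

Skip the lectin. Although it marks mouse brain endothelium, in rat brain arterioles digested with Liberase and trypsin it can label smooth muscle and miss endothelium. This varies between labs, so if you want to use it, first co-stain a trial aliquot with CD31 and CD45, leaving out actin-FITC. It also binds microglia and macrophages.

Perfuse with cold saline, remove the meninges and collect vessels on 70 to 100 µm mesh to favour arterioles over capillaries. Start with 0.1 mg/ml Liberase and 50 U/ml DNase in HBSS with calcium at 37°C, triturating gently every ten minutes. Omit trypsin, which can strip CD31. In the trial, compare 20, 40 and 60 minutes, choosing the shortest that leaves few fragments under the microscope. If muscle stays intact, add elastase.

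Quench with cold buffer containing serum and EDTA, then filter at 70 µm. Stain for viability in plain PBS, block with anti-rat CD32 or rat serum, surface stain for 30 minutes on ice, then fix, permeabilise and stain actin. Bring single stains, fluorescence-minus-one controls and digested spleen to check CD45 survives.

Gate cells generously, then singlets, live cells and CD45 positives. Plot the remainder as CD31 against actin. Double positives are usually undissociated pairs, and some pericytes will count as muscle.

Process both strains together each day. Remodelled SHR arteries may release cells differently, mimicking a composition change, so inspect what stays on the filter and fix some cortex for confirmatory counts in sections.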